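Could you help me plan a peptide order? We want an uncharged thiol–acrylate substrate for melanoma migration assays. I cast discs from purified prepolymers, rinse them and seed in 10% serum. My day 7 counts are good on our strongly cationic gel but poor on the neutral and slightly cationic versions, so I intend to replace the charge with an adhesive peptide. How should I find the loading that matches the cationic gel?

First establish whether the neutral gel needs any peptide. Briefly rinsed gels can suppress colonization, probably through residues left after curing, while strong charge conceals the effect. Your titration could end up measuring how much peptide overcomes contamination.

Before ordering, dialyze cured discs of all three formulations against excess water for several days, with daily changes. Prepare rinse-only discs for the same seeding day. Put the dialyzed discs and some undialyzed controls in 70% ethanol for one hour. Wash everything three times in sterile PBS and equilibrate in medium for one hour at 37°C.

Count after a few hours and on days 3 and 7. Compare cationic-to-neutral ratios, and test the charge-by-purification interaction by two-way ANOVA on biological replicates. Examine spreading as well, since numbers can recover while cells stay rounded.

If dialyzed neutral gels match the cationic ones on both measures, you may need no peptide. The evidence for recovery is narrow, and your cells may still need one. In that case, titrate it on dialyzed gels, including a peptide-free baseline.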